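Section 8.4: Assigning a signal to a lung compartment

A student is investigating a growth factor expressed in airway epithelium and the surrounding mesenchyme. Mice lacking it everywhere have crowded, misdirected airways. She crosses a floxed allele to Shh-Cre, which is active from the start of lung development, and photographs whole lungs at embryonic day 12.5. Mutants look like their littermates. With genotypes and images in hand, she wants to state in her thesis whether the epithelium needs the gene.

A specialist would notice that nothing here measures the gene in the epithelium. The driver's early onset says when Cre appears, whereas the completeness of deletion depends on the particular driver and allele together. This matters especially for a secreted factor, because cells that escape can supply those that do not. A standard early driver can thus miss an entire phenotype that a later one exposes.

First, establish loss during branching, using sorted epithelium or an in situ probe lying within the floxed exon. A Cre reporter is no substitute, since it is a different locus. With a fraction p of alleles deleted, the null fraction of cells lies between max(0, 2p − 1) and p. Deleting 70% leaves 30–60% of cells with a functional copy.

Second, make an independent epithelial knockout, for example with the later-acting Sox9-Cre. Include Cre-only controls. If deletion proves partial, consider a flox/null design, which needs only one recombination per cell.

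Third, let the global knockout guide the scoring. Measure the angles of identified branches and their spacing normalized to lung size. Do so at several stages and report the fraction of embryos affected. Concentrate on branches formed after each driver becomes active, because a late driver may spare the primary ones.

Fourth, resolve any disagreement by comparing efficiencies and expression domains. Sox9 is also expressed in airway cartilage precursors, so deletion outside the epithelium must be excluded. A mesenchymal requirement, if found, would not rule out an epithelial one.

For now, the thesis should read: "No branching defect was detected in Shh-Cre; flox/flox lungs at day 12.5. Because deletion may be incomplete, an epithelial requirement remains possible." The word "dispensable" needs verified, timely, near-complete loss, preferably with two drivers, and covers only the stages and traits examined. Published experience is mixed and neither driver is always better, so check each pairing yourself.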